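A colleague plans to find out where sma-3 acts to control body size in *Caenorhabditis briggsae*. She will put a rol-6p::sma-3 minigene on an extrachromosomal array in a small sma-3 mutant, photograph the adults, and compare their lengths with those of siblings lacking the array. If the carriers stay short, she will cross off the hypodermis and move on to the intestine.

Short carriers would not justify that move. In *C. elegans*, this construct can fail alone yet improve rescue alongside pharyngeal sma-3 constructs, for reasons that remain unsettled. Treat that as a risk to check in *C. briggsae*. I would try elt-3p::gfp::sma-3 first, confirming hypodermal expression in this species. Because labs get different results, compare the drivers side by side and keep rol-6 if it rescues. If it fails, add it to myo-2p::sma-3 and marg-1p::sma-3 and compare against that pharyngeal pair alone. Leave the hypodermis on the list until then.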